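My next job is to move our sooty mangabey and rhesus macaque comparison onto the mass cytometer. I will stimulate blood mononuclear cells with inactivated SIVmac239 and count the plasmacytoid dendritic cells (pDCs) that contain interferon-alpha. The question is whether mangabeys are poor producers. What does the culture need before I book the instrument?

Interferon-alpha mRNA rises several hundredfold within two hours in both species, then fades sooner in mangabeys. Metal tags won't recover cytokine already secreted. Anecdotally, late brefeldin A lowers staining in both species, and a few hours' wait before stimulation leaves mangabey pDCs much less responsive. So I'll stimulate promptly, match handling, add 10 µg/ml brefeldin A at two hours, and stain at 18 alongside unstimulated controls. If staining is weak, I'll compare immediate with four-hour-delayed processing in several animals per species, blocking at two, four or eight hours. I'll call it deficiency only if promptly processed cells stay weak at the best block time.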